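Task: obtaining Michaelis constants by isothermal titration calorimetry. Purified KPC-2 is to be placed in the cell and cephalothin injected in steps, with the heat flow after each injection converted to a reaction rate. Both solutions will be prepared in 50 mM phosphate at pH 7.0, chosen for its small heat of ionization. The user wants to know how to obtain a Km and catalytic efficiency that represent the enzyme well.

The phosphate concentration is about seven times its apparent Ki for KPC-2. It inhibits competitively, inflating the cephalothin Km at least threefold however rates are detected. Check for buffer dependence by repeating titrations across 10 to 100 mM buffer at one pH, with ionic strength evened out by NaCl. Avoid concentrated HEPES, which also raises Km. For the reported constants, prepare both cell and syringe solutions in 10 mM HEPES with 150 mM NaCl at pH 7.0, and measure the reaction heat afresh in that mixture.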